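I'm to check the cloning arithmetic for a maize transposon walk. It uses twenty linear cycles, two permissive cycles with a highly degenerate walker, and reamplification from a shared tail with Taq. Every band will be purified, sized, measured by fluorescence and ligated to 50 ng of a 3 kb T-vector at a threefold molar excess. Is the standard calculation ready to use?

Two kinds of product could carry these tails, and one needs a rare event twice. A brief opportunity favors the kind needing it once, which is probably why junctions prevail over walker-to-walker fragments after so few permissive cycles. Counting sites would mislead me if I were forecasting the share of useful clones.

But I'm only converting mass to moles, and every band gets cloned. The enrichment may well occur, yet a 600-base-pair fragment weighs essentially the same whichever primer started it.

I'll use the standard calculation unchanged: 50 ng, times insert length over vector length, times three. For 600 base pairs, that means 30 ng.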